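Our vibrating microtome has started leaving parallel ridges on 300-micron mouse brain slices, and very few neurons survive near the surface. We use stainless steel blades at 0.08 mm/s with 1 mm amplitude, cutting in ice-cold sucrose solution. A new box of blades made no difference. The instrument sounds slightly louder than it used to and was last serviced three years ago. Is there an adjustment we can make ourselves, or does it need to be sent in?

The likeliest cause is excess vertical blade vibration, which you can often correct yourself. Your settings are reasonable, but the extra noise suggests something is loose or worn.

1. Clean dried sucrose and salt from the blade holder, check that it isn't bent, and make sure the blade seats flat. Tighten the holder, tray and specimen plate as the manual specifies.
2. Measure vertical deflection with the calibration device, such as Leica's Vibrocheck, if your model supports one. Adjust the holder until the reading is below 1 micron, ideally near zero, and repeat with each new blade. The manufacturer may lend you a device.
3. Confirm that the clearance angle matches the manual, then cut a firmly glued block of 3 to 4% agarose. Ridges in agarose implicate the instrument. If it cuts smoothly, remount the brain on a thin film of glue with an agar block behind it.

Also listen to it running briefly with the blade and tray removed. If it still rattles, the head has play with the power off, or calibration won't hold, send it in, since worn bearings or drive parts need professional repair.

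While you wait, borrowing another slicer is best. Otherwise, try a slightly lower amplitude at about 0.05 mm/s and patch cells at least 50 microns below the surface.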